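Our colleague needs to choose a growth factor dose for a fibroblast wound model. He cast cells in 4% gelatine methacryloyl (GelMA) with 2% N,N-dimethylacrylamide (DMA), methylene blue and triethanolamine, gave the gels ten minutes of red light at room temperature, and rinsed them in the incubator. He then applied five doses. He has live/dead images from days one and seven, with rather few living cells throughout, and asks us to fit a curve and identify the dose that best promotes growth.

Live-cell counts from these gels reflect how warm the cells were while unreacted DMA surrounded them. A short exposure can solidify the ink with most of its DMA still free, and that monomer does much more harm at 37 °C than at 4 °C. Rinsing in the incubator, however promptly, combines warmth with high exposure. Losing half the cells or more is plausible with his routine, so the curve could describe recovery from injury as much as growth.

I recommend remaking the gels before choosing a dose.

He should keep DMA at no more than about 2% and bring the lamp enclosure, moulds and rinse medium to 4 °C. After dissolving the GelMA warm, he should cool the ink to the lowest pipettable temperature, established beforehand without cells. Freshly harvested fibroblasts go in last, just before casting.

The decisive change is to hold 4 °C through both curing and washing. Ten minutes at 625 nm and roughly 44 mW/cm² is a starting exposure. Because the reaction runs more slowly in the cold, and chilled gelatine can merely look cured, a cell-free gel must stay intact for an hour at 37 °C. Each 50 µL gel then needs one or two ten-minute cold washes of about 3 mL, possibly longer if it is thick. Only after a further medium change should it enter the incubator.

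Fibroblasts also respond to stiffness, which prior chilling raises in some GelMA formulations. All dose groups therefore need equal chilling time, and he should measure the stiffness of both old and new preparations.

Support for cold protection comes from just one cell line and chemistry, without separate proof for the washing step. He should therefore keep a room-temperature control and assess viability and spreading on days 0, 1 and 7. Even with cold handling, about a third may stain dead on day one. Once untreated gels recover reliably, he can repeat the dose series.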